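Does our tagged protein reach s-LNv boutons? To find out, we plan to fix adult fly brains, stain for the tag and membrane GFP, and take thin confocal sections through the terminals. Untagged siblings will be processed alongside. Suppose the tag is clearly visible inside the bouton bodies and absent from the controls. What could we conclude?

You are inspecting a small structure after chemical preservation, which can delete fine parts while sparing the rest. Indeed, s-LNv boutons lose their thin filopodia on fixation, probably because these are poorly stabilised, and anyone counting them needs fresh, unfixed brains.

That loss may well occur on your slides, but it misleads only when the answer depends on the missing structures. Yours rests on signal in boutons that are still there. Losing filopodia cannot carry a protein down the axon, so whatever you detect had already reached the terminal.

You could conclude that the tagged protein reaches s-LNv boutons. Fix and stain as planned, image both genotypes with identical settings, and show single sections with the tag inside the GFP outline.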